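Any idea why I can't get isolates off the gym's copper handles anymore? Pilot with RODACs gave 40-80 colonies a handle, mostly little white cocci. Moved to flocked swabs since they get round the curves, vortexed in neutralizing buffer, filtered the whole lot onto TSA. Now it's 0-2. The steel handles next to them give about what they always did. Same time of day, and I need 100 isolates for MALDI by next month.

My best bet is the switch to swabs. Copper-injured cells seem to recover when pressed straight onto agar but die during rubbing and vortexing. On copper, that can cut counts a hundredfold or more while steel barely changes, so 0 to 2 is plausible even with everything filtered.

Since you need isolates, go back to RODACs, rolling them around the curve. At your pilot counts, ten handles should give plenty. Incubate at 30 to 35 °C for 48 to 72 hours, pick across handles and colony types to limit duplicates, and restreak before MALDI. Freeze stocks as you go, and keep swab and RODAC counts separate.

The handles may also have been polished or cleaned differently, so ask the staff, and sample separate, equal areas by both methods on one visit. If only the RODACs grow, it's the method. If both fail, sample straight after peak use, before the copper has had time to work.

Swabs may also carry over copper, which ordinary neutralizing buffer may not bind. If you need them, try Dey-Engley broth with about 1 mM EDTA, process immediately, and rinse the membrane well or spread directly onto blood agar, though this is unlikely to close the gap. Check by adding about 100 CFU of one of your cocci to copper and steel swab eluates and processing as usual. Losses only in the copper eluate confirm carryover, but good recovery of healthy cells doesn't mean injured ones survive.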